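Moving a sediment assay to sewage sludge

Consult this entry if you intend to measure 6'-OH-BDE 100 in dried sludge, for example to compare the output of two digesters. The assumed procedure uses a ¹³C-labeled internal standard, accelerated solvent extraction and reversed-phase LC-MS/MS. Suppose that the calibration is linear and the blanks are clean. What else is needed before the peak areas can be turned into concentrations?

Decide which peaks to integrate. In sediment extracts, native and labeled 6'-OH-BDE 100 are each preceded closely by a second peak, an unidentified hydroxylated pentabromodiphenyl ether. Trimming it off as interference removes signal associated with both analyte and standard. The behavior is documented for one laboratory's sediment procedure, and whether it extends to sludge is unsettled, so choose the calculation with a spike.

1. Add known amounts of native compound and label to blank sludge before extraction. If no blank is available, also extract unspiked portions to measure the background.
2. Record quantification and confirmation transitions.
3. Open the labeled channel first in every injection. Find the parent and look just ahead of it for a partner. Matrix can move retention times, but the label essentially coelutes with the native compound, so apply its windows to the native channel.
4. Calculate the parent-only ratio, which is native parent area/labeled parent area.
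5. Where the partner appears, also calculate the summed ratio, (native parent + native earlier)/(labeled parent + labeled earlier). This treats the two compounds as having similar detector responses.
6. Convert each ratio to an amount using standards integrated by the same rule.
7. For each rule, calculate relative recovery as 100 × (found − background)/added.

Flag any sample detection based solely on the earlier peak as tentative, since an unrelated environmental isomer can share its transitions and retention time.

You do not need to know where the extra peak comes from. The parent might rearrange, or the standards might contain an isomer that stands out when the parent is lost or suppressed, in which case summing could introduce bias. The spike comparison holds either way.

If sludge follows sediment, expect two peaks per channel and about 50% recovery even after summing. Adopt the rule that comes closer to 100%, apply it to both digesters, and state the measured recovery with the concentrations.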